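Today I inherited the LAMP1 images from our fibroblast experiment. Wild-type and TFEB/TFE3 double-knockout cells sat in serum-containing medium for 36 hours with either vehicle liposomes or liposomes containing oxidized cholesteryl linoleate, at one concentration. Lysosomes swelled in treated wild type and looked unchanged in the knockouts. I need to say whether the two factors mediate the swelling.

What stands out is that this lipid must be internalized, and nobody measured it inside the cells. Feeding does not guarantee normal uptake: such knockouts can show dim dextran labeling and no detectable cholesterol increase after liposomes. Their lysosomes may simply have received nothing. Findings vary between labs, so our pair needs its own test.

I will first titrate dose and time, measuring washed-cell cholesterol per milligram of protein above vehicle. Then I will compare swelling at concentrations that load both lines equally. If none do, mediation stays unresolved.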